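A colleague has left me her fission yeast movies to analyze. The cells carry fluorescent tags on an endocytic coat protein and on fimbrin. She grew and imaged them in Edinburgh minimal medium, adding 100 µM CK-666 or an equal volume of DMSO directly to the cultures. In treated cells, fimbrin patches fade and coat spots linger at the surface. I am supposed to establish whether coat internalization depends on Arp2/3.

Edinburgh minimal medium contains no serum, and that settles my one question about dosing directly into the culture. With mammalian cells in 2–10% serum, I would expect substantial branched actin to remain despite CK-666. I would then bring the serum down to 0.1% and starve the controls to match. These yeast have no serum to withdraw, and depriving them of nutrients would only add another perturbation. Her design is suitable as it stands.

I'll proceed with the standard analysis. After hiding the treatment labels, I'll track coat spots in the middle focal plane, using the same detection settings throughout. For each cell, I'll record spot lifetimes and the fraction that move inward. Spots that outlast a movie need to be flagged so that I don't understate their lifetimes.

Fimbrin patch intensity will give me the usual readout of how far actin assembly dropped. I'll summarize by independent culture and compare against DMSO at matching times. If weaker patches consistently accompany failed inward movement, I'll conclude that efficient internalization requires Arp2/3 activity.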